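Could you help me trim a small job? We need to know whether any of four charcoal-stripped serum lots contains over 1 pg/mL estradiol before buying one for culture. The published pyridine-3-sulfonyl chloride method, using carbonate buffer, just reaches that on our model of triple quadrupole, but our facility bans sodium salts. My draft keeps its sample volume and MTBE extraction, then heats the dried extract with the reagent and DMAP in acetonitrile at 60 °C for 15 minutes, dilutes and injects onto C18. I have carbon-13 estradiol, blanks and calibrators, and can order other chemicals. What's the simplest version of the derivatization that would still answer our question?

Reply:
Since the published method only just reaches 1 pg/mL, any simplification has to preserve nearly all its signal. Your sample volume and MTBE extraction are unchanged, so recovery should be comparable. Carbon-13 estradiol will correct for losses and suppression, but it cannot bring back a peak that has sunk into the noise.

The larger change is replacing aqueous carbonate with DMAP in acetonitrile. The buffer does more than absorb acid. It makes the phenolate, which reacts quickly, while water destroys excess reagent and leaves ordinary alcohols largely untouched. DMAP in dry solvent promotes sulfonylation of alcohols as well, and estradiol has one at C17. With excess reagent at 60 °C, you risk converting some of your analyte to the doubly derivatized compound or its elimination products, which your transition would miss. Residual serum sterols could react too. I cannot say how large the loss would be, but you have no margin for it.

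Injecting DMAP is a further drawback, because it ionizes strongly and tends to linger in the system. It should elute well before your derivative and could be diverted, so that alone would not decide the matter, but diversion does nothing for the chemistry. Ammonium carbonate looks like an easy volatile substitute, yet its ammonia consumes sulfonyl chloride. Potassium carbonate buffer preserves the original reaction, since the sodium plays no essential part.

I would drop DMAP and follow the published derivatization with potassium buffer at the same concentration and pH, keeping its solvent, time and temperature. The sodium ban probably exists to keep involatile salts out of the source, so clear this with the facility and extract the product into MTBE, then dry and reconstitute it, leaving the salt behind. In the same batch, include each lot spiked with an extra 1 pg/mL, and accept a negative only if that increment is clearly visible. I am fairly confident this will preserve the chemistry, though sensitivity will remain tight.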